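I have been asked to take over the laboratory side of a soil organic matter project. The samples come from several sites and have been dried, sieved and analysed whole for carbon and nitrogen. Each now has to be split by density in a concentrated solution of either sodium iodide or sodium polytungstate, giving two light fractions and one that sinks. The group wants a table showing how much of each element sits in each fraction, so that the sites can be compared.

What does that table need? Every bit of carbon has to stay in a fraction that I measure. It does not need the sinking material to be free of salt, and trying to make it so would undermine the totals. Sodium-laden soil releases organic matter as its salt is rinsed out, and by the third wash about a tenth of the soil's carbon may be down the drain. Spinning harder cannot retrieve what has dissolved. The loss also varies between soils, so identical washing would not make the sites comparable.

Since residue will stay in the samples, I start by running the reagent powder for C and N. Ordinary polytungstate can carry enough nitrogen to ruin a budget, so I want a low-nitrogen grade or clean iodide. I pick one for the whole project, calibrate the sonicator in it, and discuss salts and halogen trapping with whoever runs the analyser.

After separating, I rinse the light material as usual but simply aspirate the liquid above the pellet. The unwashed pellet goes into a tared dish, along with any water used to shift it, and dries at about 50 °C to constant weight. I weigh it salt and all, grind the lot, and put it in a desiccator. Calcareous samples need weighed subsamples acid-fumigated for organic C, in a hood because iodide can give off iodine.

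For either element, pool = measured concentration × salt-inclusive fraction mass / initial dry soil mass. The added mass exactly offsets the diluted concentration. I then check 100 × summed pools / bulk content. Nitrogen over 100% points to contamination, while low nitrogen is common with iodide and limits what I can claim.

Anyone needing salt-free material can have a separately washed portion. The evidence covers only a handful of topsoils, so measuring carbon in those washings would tell me how ours behave.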